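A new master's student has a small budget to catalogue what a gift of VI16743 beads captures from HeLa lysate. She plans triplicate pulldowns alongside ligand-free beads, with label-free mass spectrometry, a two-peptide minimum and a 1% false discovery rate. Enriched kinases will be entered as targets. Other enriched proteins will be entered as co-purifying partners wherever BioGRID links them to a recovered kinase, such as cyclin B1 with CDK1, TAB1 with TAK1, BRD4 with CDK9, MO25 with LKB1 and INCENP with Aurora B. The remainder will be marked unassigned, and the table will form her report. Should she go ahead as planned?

The experiment should give a sound list of what the beads capture. Ligand-free beads account for most matrix binding, triplicates support an enrichment test, and a 1% false discovery rate with two peptides should leave few mistaken identities. Kinases absent from HeLa will be missed, but that is acceptable in a HeLa catalogue.

The greater risk lies in recording how each protein arrived. Affinity beads typically carry ligand at around millimolar local concentration, so even a protein binding with micromolar affinity can be retained directly. Such binding is not confined to kinases. In particular, the acetyl-lysine pockets of BET bromodomains accept several kinase inhibitor scaffolds, including relatives of this pyridopyrimidinone. BRD4 could therefore bind the ligand itself, although that is uncertain for the tethered compound. Its real association with CDK9 would then cause a potentially interesting off-target to be filed as a passenger, and blank beads would look the same either way.

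BioGRID offers little protection. A broad inhibitor may recover a hundred or more kinases, each with tens to hundreds of listed interactors, so thousands of proteins could qualify as partners, many by chance. Cyclin B1, TAB1, MO25 and INCENP remain plausible passengers because they belong to stable kinase complexes, but the rule cannot distinguish them from independent binders. The reverse error is also possible, since one kinase can bring down another. Competition with free VI16743 would not resolve this, because it displaces direct binders and their passengers together, and testing proteins individually would exceed what a small catalogue needs.

She should run the pulldowns as planned but change the table's labels to "enriched kinases" and "other enriched proteins", with BioGRID links in a separate column as possible routes of capture. BRD4 should be flagged there as a possible direct binder, with its route left unresolved.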